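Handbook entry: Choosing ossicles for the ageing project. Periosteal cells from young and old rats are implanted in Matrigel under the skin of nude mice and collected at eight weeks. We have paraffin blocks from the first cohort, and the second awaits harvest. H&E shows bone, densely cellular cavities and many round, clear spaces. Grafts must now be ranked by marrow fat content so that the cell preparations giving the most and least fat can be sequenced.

Establish what the spaces are before ranking. Leftover gel can resemble fat even at eight weeks, so an H&E ranking might reflect only how much gel remains.

1. Stain the existing blocks for perilipin, because this lipid droplet protein survives paraffin processing.
2. Freeze part of each new graft for Oil Red O, because paraffin solvents extract lipid.
3. Include identically processed fat in both runs, so that failed staining is recognizable.
4. Score only perilipin-rimmed spaces, supported by lipid staining. Record double negatives as non-adipocytic, probably residual matrix, since gel is inferred only by exclusion.
5. Check the cavities against native marrow for blood precursors, megakaryocytes and sinusoids, because inflammation is also densely cellular. Call matching tissue "marrow-like."
6. Confirm that any adipocytes carry a rat marker such as RT1a, because host fat does not demonstrate donor differentiation.

Some ossicles contain real fat. If yours have none, drop the ranking before paying for sequencing, but do not conclude that the cells cannot make fat.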